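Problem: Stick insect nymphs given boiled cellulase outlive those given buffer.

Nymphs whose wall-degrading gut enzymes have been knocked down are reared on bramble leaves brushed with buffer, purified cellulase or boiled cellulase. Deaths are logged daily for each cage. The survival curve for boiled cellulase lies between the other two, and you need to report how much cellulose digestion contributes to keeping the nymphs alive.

This pattern can arise because the enzyme is also food. Leaf protein sits behind walls that these nymphs can barely open, while protein on the surface is available at once. Even a dose near 1% of dietary protein may therefore keep some alive, and comparing active cellulase with buffer credits those survivors to catalysis.

1. Repeat the experiment with a fourth group given an equal mass of an unrelated protein, such as serum albumin. Use one wetting agent throughout.
2. Choose group sizes on the assumption that both protein controls will be intermediate. Halving a survival gap roughly quadruples the animals needed.
3. Assay the boiled stock to confirm that it is inactive.
4. Fit a Cox model that accounts for cages. Report active versus boiled cellulase as the catalytic benefit, and albumin versus buffer as the protein benefit.

If boiled cellulase also beats albumin, look for residual activity or contaminants. The nutritional explanation is inferred from limited evidence, so let the albumin group show whether protein helps your species.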